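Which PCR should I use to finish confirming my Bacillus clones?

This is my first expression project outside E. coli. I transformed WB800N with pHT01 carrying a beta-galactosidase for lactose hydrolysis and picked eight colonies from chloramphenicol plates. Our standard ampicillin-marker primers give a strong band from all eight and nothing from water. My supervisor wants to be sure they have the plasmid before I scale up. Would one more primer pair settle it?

The natural next move is an insert PCR, but even a positive result would leave the question open. Although its usual genotype omits this, WB800N has a pBR322-derived plasmid embedded in its chromosome. That contributes bla (hence your band), the ColE1 origin, much of tetA, and cat split by neo. By recombining there, pHT01 can deliver just its resistance marker, or your cassette as well, without persisting as a plasmid.

If you can switch, use the markerless host KO7. Otherwise, restreak your clones and miniprep them along with plain WB800N, after 30 minutes in 1 mg/mL lysozyme at 37 °C. Compare each preparation, cut and uncut, with the DNA you transformed. You want free plasmid and the entire set of fragments in the clone, and neither in the parent.

If the DNA is too faint, transform it into E. coli and digest several recovered plasmids. That is less conclusive, since rare excised circles also transform. The integration rate is not established, so check each clone you keep, and check again after your expression culture.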